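Can you trust a ratio without seeing what went into it?

Users of the calcium indicator Fura-2 divide one fluorescence signal by another, expecting fading to cancel. Because the two can bleach at unequal rates, the ratio may creep upward or downward with no change in the cell.

Yeast researchers score repair against colonies from an uncut plasmid. If that plasmid carries telomere repeats, it can fail in Pif1 helicase mutants, probably through poor establishment. Repair then looks inflated, or becomes incalculable. Both methods rely on a divisor that has its own behaviour.

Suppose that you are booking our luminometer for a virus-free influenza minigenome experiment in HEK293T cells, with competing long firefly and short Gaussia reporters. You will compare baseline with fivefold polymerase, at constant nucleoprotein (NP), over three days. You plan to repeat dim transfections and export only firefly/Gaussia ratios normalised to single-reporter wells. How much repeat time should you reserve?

Your firefly-alone wells, like the yeast control, may be weakened by the condition under test. You would then repeat sound transfections and export ratios that overstate recovery.

Extra polymerase without NP can lower raw signals, especially firefly, while the ratio rises, probably because NP becomes limiting. Repeats won't cure that. Book a replicated pilot first, adding a condition with NP also raised fivefold, since rescue has been seen only when both increase. Check whether firefly nears background, which makes the ratio unreliable. Reserve repeats for failed baseline wells, discordant replicates or failure of a polymerase-independent control, which Gaussia is not. Export all four raw readings, and report rescue only where firefly increases in mixed wells.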